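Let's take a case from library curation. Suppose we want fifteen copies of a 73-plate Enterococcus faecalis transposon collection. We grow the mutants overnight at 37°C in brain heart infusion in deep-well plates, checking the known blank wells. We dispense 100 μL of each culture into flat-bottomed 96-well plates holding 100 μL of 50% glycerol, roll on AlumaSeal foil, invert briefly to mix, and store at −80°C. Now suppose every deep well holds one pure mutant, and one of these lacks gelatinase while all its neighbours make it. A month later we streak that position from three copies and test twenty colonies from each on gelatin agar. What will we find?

Since the source well is pure, gelatinase-positive colonies would have to come from cells introduced during copying or retrieval, or from reversion.

The obvious opportunity is inversion, which brings culture against the foil after the deep-well blanks have been checked. A crease or poorly bonded rim could let neighbours mix. However, rolled adhesive foil closes each well separately, and a brief inversion of 200 μL puts very little pressure on it. Contributing even one colony in twenty would require roughly 10 μL of neighbouring stock, which is a gross leak. Trace transfer stays a trace because there is no growth step between dispensing and freezing, and streaking separates the cells before they can compete.

Inversion may also leave droplets on the foil that could move when it is peeled. A stray 0.1 μL mixed into a well would represent roughly 0.05% of its cells, giving about a 3% chance of one positive among sixty colonies even if all three copies were affected. A droplet on the frozen surface could be over-represented in a scrape, so piercing the wiped foil over the target well is sensible, but this would be an occasional accident in one copy.

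Loss or change of the mutant is also unlikely. E. faecalis survives a month at −80°C well in 25% glycerol, even with imperfect mixing, and reversion of a stable insertion would be far too rare to appear in this sample.

All three copies should grow, and all sixty colonies are expected to be gelatinase-negative, with no halo where a parental control produces one. That would confirm that the position kept its phenotype, although sixty colonies cannot exclude low-level contamination.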